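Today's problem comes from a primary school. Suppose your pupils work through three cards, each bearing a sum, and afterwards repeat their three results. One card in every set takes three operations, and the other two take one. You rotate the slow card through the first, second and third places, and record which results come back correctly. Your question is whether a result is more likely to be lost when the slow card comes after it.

Most people would take each position and compare recall with and without a slow card afterwards. Try that for card one. If the slow card follows, card one was quick. If it doesn't, card one was itself the slow card. And children remember the results of multi-step sums less well, even though those steps finish before there is a result to hold. You have given the stronger memory the longer wait, so forgetting can vanish or seem to run backwards. Rotation cannot fix that.

Instead, use all eight patterns of quick and slow cards, balanced across sessions. Credit pupils for recalling the result they gave, even if it was miscalculated. Compare quick cards with quick cards, and slow with slow, at the same position. In a logistic regression, include an intercept per child, position as a category, session, whether the card itself was slow, and how many slow cards followed. Report those last two coefficients separately. The first is the card's own cost. The second is the forgetting you came for, reflecting time and interference together.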